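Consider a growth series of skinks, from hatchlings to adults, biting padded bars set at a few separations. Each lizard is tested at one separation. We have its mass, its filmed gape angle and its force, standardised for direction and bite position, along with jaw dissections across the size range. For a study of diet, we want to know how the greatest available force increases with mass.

Let true peak force be P = aM^b. At angle θ, a lizard delivers only a fraction f of this, so

log F = log a + b log M + log f(θ, M).

Regressing log F on log M therefore returns b + s, where s is the slope of log f against log M. Recovering b means subtracting s.

What sets its sign? Opening the jaw changes fibre length L, pennation φ and in-lever Li, giving

F ∝ exp[−β(1 − L(θ)/Lopt)²] × cos φ(θ) × Li(θ),

where β sets the curve's shape and Lopt is optimal fibre length. Nothing requires L to reach Lopt at the same angle throughout growth. If hatchlings peak at wider gapes, they can have the higher f despite opening further, making s negative. A shared curve that penalises wide gapes makes s appear positive and reverses the correction.

Hence we fit the angle where L = Lopt within each size class, using dissected geometry and β from a close relative. We normalise each curve by its maximum and regress log(F/f) on log M.

This assumes maximal activation, negligible passive force and size-independent muscle properties. Whether skinks show a shift needs testing, ideally by measuring some individuals across gapes.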